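Any compulsory criterion loses the true cases that happen to lack it.

Thetis cells, found in mouse lymph nodes, are usually recognised by the transcription factor RORγt. One subset makes so little that insisting on it excludes many real members in young mice, although other markers can identify them.

Similarly, cells engineered to make the clock repressor CRY1 can contain less of it than their parents, possibly through feedback, while repressing its targets more strongly. Selecting for extra protein discards working clones. Each screen treats an expected attribute as a necessary one.

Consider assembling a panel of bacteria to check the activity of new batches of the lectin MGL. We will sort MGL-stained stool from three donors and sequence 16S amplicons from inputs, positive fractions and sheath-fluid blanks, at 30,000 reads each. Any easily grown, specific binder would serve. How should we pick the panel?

The expected attribute here is a presence in the input, which routine filtering makes compulsory. Input reads, like RORγt signal or surplus CRY1, can be missing from a true positive, because sorting concentrates cells too rare to register beforehand. It can also collect intact contaminants that bind. Filtering could therefore cost us excellent test strains.

Rank the taxa detected in all three inputs and above 0.1% in at least two. Then retrieve those undetected in the inputs but recurring in positive fractions. Leave these unscored, and demote any with comparable levels in blanks. Test pure cultures from both groups, requiring staining to fall with 100 mM GalNAc and with 10 mM EGTA. A skin organism that passes belongs on the panel however it entered the tube, recorded as a binder detected only after sorting.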